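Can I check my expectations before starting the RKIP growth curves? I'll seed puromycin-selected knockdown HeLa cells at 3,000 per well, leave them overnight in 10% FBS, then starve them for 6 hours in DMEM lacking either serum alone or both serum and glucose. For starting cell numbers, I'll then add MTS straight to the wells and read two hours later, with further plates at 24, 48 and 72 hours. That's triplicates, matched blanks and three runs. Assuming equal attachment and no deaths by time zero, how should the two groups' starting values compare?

What stands out is that you're adding MTS straight into glucose-free medium. MTS reports the cells' supply of NADH and NADPH, which stands in for cell number only when that supply per cell is similar. Could it differ enough to matter here? HeLa cells rely heavily on glycolysis, and one group will have had no glucose for six hours, plus the two hours of colour development. Their glycogen won't go far. Glutamine and any pyruvate can keep them alive and support some reduction, but are unlikely to make up the difference. Only one group has this handicap, and neither blanks nor replicates will remove it.

So I'd expect the wells lacking both serum and glucose to read lower than those lacking serum alone, probably substantially, even with the same number of living cells. I can't predict the exact ratio.

That would look like a seeding error or early death. Dividing later readings by that low baseline would also distort the curves, and would inflate apparent growth if you restore glucose afterwards.

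I'd measure cell number with Hoechst-stained nuclear counts or a DNA-based assay at every time point, including zero. If you want to keep MTS, move all wells into the same glucose-containing medium for each read, and check against direct counts that the signal per cell has recovered. Do that for any control line too, since RKIP knockdown might alter the response to starvation.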